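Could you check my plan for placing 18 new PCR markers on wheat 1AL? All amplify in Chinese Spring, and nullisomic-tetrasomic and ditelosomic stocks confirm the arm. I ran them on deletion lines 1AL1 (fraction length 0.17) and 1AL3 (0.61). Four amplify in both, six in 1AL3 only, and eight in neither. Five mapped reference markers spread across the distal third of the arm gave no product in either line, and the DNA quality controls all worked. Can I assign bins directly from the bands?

Yes. A band misleads when a line keeps supposedly deleted sequence somewhere in its genome. That happens with 1AL6, which nominally breaks at 0.56 yet retains some markers from beyond 0.61. You used 1AL1 and 1AL3, however, and their losses are nested: everything missing from 1AL3 is also missing from 1AL1, including your distal references.

Score as usual. Put the four markers present in both lines between the centromere and 0.17, the six present only in 1AL3 at 0.17–0.61, and the eight absent from both at 0.61–1.00.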